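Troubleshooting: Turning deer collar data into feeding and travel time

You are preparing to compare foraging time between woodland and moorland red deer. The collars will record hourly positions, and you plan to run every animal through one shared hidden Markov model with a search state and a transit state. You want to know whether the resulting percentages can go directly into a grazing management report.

**Possible fault.** A pooled two-state model gives intermediate movement no state of its own, and can put slow, winding stretches into transit. This happens in grey and harbour seals, to very different degrees among individuals. Whether hourly deer tracks behave likewise needs testing on your data.

**Check.** Fit a pooled three-state model to the same positions. Sort its states by increasing step length and directional persistence into focused search, broad search and transit. Examine BIC and the step distributions, but concentrate on each deer's change in total search share, which a herd mean would conceal. Repeat the woodland and moorland comparison, and map every hour that changes label. Without video or accelerometer evidence of feeding, count both search states as putative foraging.

**Action.** Retain two states if the comparison leads to the same conclusion. Give managers both budgets if it changes and the relabelled hours either look unlike search or cannot be examined. If it changes and those hours trace slow, winding paths, use the three-state budget and list focused and broad search separately for each habitat.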